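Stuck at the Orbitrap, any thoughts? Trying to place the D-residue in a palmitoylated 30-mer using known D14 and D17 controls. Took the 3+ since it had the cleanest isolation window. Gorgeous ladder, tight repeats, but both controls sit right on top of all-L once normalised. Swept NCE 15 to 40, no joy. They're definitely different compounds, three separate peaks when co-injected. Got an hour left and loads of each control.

Switch to the 4+, and try the 5+ if you can see it. In a long lipidated peptide, the 3+ can give a full ladder with little sensitivity to stereochemistry while the 4+ reveals the site. The reason is unclear and it may vary with sequence, so let your controls decide. A flat result from NCE 15 to 40 suggests that more energy tuning on the 3+ won't help.

I'd spend the hour like this:

1. Take ten minutes to find the higher charge states. Infuse the controls separately at about 1 to 5 µM in 50% acetonitrile with 0.1% formic acid. A messier window matters little with pure controls, and you can narrow it to 1 to 1.5 m/z. If the 4+ is scarce, remove any TFA and accumulate longer. About 0.1% m-nitrobenzyl alcohol can raise the charge, though it lingers in the source.

2. Spend fifteen minutes comparing all-L and D14 at NCE 15, 20, 25 and 30, starting at 20, with the correct charge entered. Average 30 to 50 scans at fixed AGC settings, and favour the energy that gives the clearest difference. Flush well between samples, because palmitoylated peptides carry over.

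3. Allow ten minutes to normalise to total matched fragment intensity and subtract all-L, keeping each fragment charge state separate, since deconvolution can hide changes. Look for doubly charged y ions that rise beyond the repeat scatter. Expect the strongest gain one or two bonds C-terminal to the D residue, around y16 and y15 for D14, and y13 and y12 for D17.

4. Use the remainder for D17, the unknown and a repeat of all-L at the best setting, ideally in triplicate. Only assign the unknown if the two controls give distinct patterns, and report a window of about three residues. A flat unknown could still have a D residue nearer either end.

If the higher charge is also flat, try ion trap CID if fitted, then use your separation. Spike the unknown with each control in turn. A separate peak excludes that position, while coelution supports it without excluding an untested epimer. Save some material so you can later digest it and find which fragment shifts in retention.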